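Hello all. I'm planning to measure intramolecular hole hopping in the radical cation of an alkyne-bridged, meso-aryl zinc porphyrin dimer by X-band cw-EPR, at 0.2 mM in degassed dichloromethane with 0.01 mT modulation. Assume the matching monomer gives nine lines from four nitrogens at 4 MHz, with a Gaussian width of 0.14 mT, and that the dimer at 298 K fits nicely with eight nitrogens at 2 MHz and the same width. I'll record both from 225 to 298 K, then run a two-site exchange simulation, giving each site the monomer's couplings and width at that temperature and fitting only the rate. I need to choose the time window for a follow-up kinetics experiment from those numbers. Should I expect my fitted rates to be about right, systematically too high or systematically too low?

Halving the nitrogen coupling while doubling the number of nuclei is what rapid sharing of the hole predicts, so the room temperature fit looks reassuring. Modulation of 0.01 mT is too small to distort a 0.14 mT line, degassing removes oxygen broadening, and intermolecular exchange at 0.2 mM should be a minor contribution. Measuring the monomer at each temperature also covers much of the change in relaxation, although the dimer will tumble more slowly.

The remaining question is whether the monomer's width can be carried over as a fixed quantity. A Gaussian shape points to unresolved hyperfine structure, here most plausibly from aryl and pyrrole protons, rather than to lifetime broadening. Those protons belong to one porphyrin or the other, so hopping averages their couplings just as it averages those of nitrogen. In the fast limit, twice as many protons at half the coupling reduce their width by a factor of √2. If they dominate, 0.14 mT should become about 0.10 mT.

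An ordinary simulation applies the Gaussian width as a fixed convolution, which cannot narrow with exchange. Its fast limit is therefore too broad. The unchanged width at 298 K then takes on a different meaning, since it may be a narrowed proton envelope plus residual exchange broadening. The model would assign all of that width to the baseline, leave nothing for exchange, and push the rate towards infinity. More generally, it has to hop too quickly to reproduce narrowing that the real molecule obtains partly from its protons. The error should be greatest at the warm end and smaller as exchange slows, and good residuals would not expose it.

The fitted rates should be expected to be systematically too high, so a time window based on them risks being too short. Confidence in the direction is fairly high, conditional on the width being mainly proton hyperfine structure, but the size is undetermined. Before fixing the window, the same spectra should be refitted with the unresolved protons included explicitly as exchanging nuclei that reproduce the monomer's width, and the window extended to cover the slower rates obtained.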